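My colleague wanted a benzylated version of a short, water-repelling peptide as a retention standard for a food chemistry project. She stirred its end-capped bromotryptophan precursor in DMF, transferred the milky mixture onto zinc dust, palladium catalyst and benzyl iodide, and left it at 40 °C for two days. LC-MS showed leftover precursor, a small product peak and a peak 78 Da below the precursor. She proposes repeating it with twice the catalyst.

The milkiness matters more than the catalyst loading. Peptides that dissolve badly in DMF tend to couple slowly and lose bromine, which explains the lighter peak. Extra reagents and heat are unreliable remedies. She should repeat the reaction in anhydrous, degassed 3:2 DMF/DMSO, first checking dissolution at her working concentration. DMSO brings such peptides into solution and the coupling tolerates it, but it works best as the smaller share. That ratio rests on limited evidence, so she should also try 3:1 if material allows, comparing product and debrominated peak areas separately.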